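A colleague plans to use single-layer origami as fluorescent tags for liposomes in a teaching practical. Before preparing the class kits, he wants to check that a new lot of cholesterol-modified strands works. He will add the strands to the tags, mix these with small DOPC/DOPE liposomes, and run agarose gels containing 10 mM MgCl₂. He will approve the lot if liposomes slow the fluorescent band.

Review: Add tags with no cholesterol, run alone and with the highest liposome dose, in his existing buffer without extra NaCl. Origami can stick to such liposomes when Mg²⁺ is present, so a useless lot could pass his test. Only qualitative gels document this, and experience differs from lab to lab, which is why he needs his own control.

He should also run that pair with magnesium excluded from tags, liposomes, gel and tank. A 100 kDa centrifugal filter will exchange the tags into 50 mM HEPES, 500 mM NaCl, pH 7.6, and the liposomes should be made in the same solution. The gel is 1.5% agarose in magnesium-free 0.5× TAE, held in ice water at 65 V for 1.5 hours. Simply salting the magnesium buffer is an unproven substitute.

If bare tags ignore liposomes in his existing buffer, his plan stands. If they shift either way, he must look for another cause. If only magnesium makes them shift, he should verify folding by AFM and a sharp liposome-free band, then approve the lot only if cholesterol-bearing tags shift without magnesium.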